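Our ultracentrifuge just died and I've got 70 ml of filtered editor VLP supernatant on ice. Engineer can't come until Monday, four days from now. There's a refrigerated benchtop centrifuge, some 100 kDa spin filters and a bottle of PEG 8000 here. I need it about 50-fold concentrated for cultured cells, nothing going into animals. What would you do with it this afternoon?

I'd start a PEG precipitation now and spin it down tomorrow morning. It works well for cultured cells and avoids four days of declining activity.

Make 40% (w/v) PEG 8000 with 1.2 M NaCl in PBS, warming to dissolve, then filter and chill it. Save 0.5 ml of supernatant for comparison and add 23 ml of stock to the rest, giving about 10% PEG. Split it between two 50 ml tubes, invert gently and leave at 4 °C overnight, or at least four hours if you need it today.

Spin at 1,600 g for 45 to 60 minutes at 4 °C. Mark where the pellets should form, as they may be faint. Remove the liquid, spin briefly and take off the last drops, since residual PEG can bother cells. Soak the pellets in a total of 1.4 ml cold PBS for 20 minutes, then resuspend without frothing. Use it within a couple of days, or freeze single-use aliquots at −80 °C with 5 to 10% sucrose. Titrate before use, because recovery may differ from usual.

The 100 kDa filters are better if your cells are sensitive to PEG or the medium is low in serum. Spin at about 3,000 g in 15 minute rounds without letting them dry. With 10% serum, expect clogging before 50-fold.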